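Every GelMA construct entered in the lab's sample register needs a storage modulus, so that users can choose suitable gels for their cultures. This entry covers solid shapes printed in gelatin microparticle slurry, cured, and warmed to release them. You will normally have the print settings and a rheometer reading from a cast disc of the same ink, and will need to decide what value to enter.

1. Divide the cast modulus by 15–20 for a provisional value. Ordinary dilution and porosity corrections give only about threefold softening, far too little.
2. Do this even at 100% infill, because trapped slurry probably melts out and leaves pores regardless of toolpath.
3. Mark the entry "order of magnitude, possibly softer", because the factor is poorly established across inks and baths.
4. Measure released prints from about three batches beside matching castings, under identical conditions, and update the register. Only this establishes the ratio for your materials.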